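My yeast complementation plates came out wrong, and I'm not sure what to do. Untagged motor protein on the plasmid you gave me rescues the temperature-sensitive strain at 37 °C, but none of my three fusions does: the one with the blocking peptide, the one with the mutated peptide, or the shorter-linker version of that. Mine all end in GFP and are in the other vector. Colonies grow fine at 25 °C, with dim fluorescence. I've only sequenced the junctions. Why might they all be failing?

My best bet is the vector or the GFP, since all three failures share both. Dim fluorescence favors low expression, though a C-terminal tag can also disable a motor or destabilize it at 37 °C. You can't judge the peptides yet.

Sequence the whole plasmids, because a shared PCR error is also possible, and compare promoters and copy number. Then test untagged motor in your vector and motor-GFP without peptide in the original vector. Spot tenfold dilutions at 25 and 37 °C beside the rescuing plasmid and empty vector.

If your vector fails, move the fusions into the original. If GFP is responsible, use a small epitope tag. Should both controls rescue, blot the fusions at 37 °C. Normal levels could mean that the mutated peptide still blocks, because tethering holds it at high local concentration. In that case, test a scrambled peptide on the same linker as your negative control.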